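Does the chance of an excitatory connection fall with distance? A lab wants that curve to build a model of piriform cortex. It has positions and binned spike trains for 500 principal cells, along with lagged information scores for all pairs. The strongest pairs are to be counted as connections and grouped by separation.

A spike can predict silence as well as firing, and both earn information. Count source and later target states, with 1 meaning firing. Excitation implies n11/(n11+n10) > n01/(n01+n00), which rearranges to n11·n00 − n10·n01 > 0. High scorers failing this can be numerous and mostly unconnected, distorting the curve, so remove them before correcting background or grouping by distance.

The inequality presumes the right lag. Given precise timing and differing delays, first scan at roughly 1 ms and evaluate it at each cross-correlation peak, verifying this untested combination by simulation.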